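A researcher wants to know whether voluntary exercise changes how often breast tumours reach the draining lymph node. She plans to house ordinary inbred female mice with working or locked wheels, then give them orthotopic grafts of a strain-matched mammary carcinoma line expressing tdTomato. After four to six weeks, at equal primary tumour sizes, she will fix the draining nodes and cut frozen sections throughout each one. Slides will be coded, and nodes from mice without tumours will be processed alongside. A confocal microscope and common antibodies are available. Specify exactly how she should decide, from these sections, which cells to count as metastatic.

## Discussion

Can she simply count red cells? I first compare what reaches the node. A tumour of a hundred million or so cells sheds debris and vesicles into lymph for weeks. True metastatic cells may number only tens. Macrophages and dendritic cells collect that material, so red immune cells could easily outnumber them. Nodes from tumour-free mice reveal autofluorescence but cannot reveal this uptake.

Would requiring tdTomato plus a tumour marker solve it? That handles false positives, but assumes the tumour cells stay red. These mice have intact immunity, and tdTomato is a foreign protein. An immune response takes a week or two, leaving several more weeks for selection. Suppose a silent clone starts at one percent and gains one extra doubling every four days. After a month it is the majority. I can't know the real rate, but a whole deposit could plausibly be dark.

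Would such errors cancel between groups? I wouldn't rely on it. Exercise may alter both lymph flow and immune killing. Coded slides and matched tumour sizes correct neither effect.

So what identifies the cells independently? Cytokeratin is the practical choice. Some nodal reticular cells express simple keratins, but they are slender and branching, so shape helps exclude them. Some mammary lines express little keratin, so she should first confirm the stain on her primary tumours, including any dark regions.

I would stain evenly spaced sections throughout every node for pan-cytokeratin, CD45 and DAPI, and scan on the keratin channel. She should count a cell as metastatic when confocal stacks show an intact, atypical nucleus, surrounded by cytoplasmic keratin, with no CD45 rim of its own. It must lie within the sinuses or parenchyma. It counts whether or not it is red, with tdTomato recorded separately. Red cells that carry CD45 or lack keratin do not count. I am fairly confident this will give a fairer comparison than any rule requiring the reporter.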